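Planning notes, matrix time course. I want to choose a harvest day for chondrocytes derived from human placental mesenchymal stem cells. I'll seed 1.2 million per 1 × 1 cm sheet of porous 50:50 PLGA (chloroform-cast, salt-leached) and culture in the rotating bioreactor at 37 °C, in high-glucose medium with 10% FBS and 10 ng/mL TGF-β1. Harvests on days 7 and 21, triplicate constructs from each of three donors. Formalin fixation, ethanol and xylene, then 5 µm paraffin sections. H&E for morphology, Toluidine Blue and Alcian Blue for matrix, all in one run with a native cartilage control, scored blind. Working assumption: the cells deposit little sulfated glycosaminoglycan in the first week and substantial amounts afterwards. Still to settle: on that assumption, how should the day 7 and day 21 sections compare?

Both matrix stains are cationic and bind the dense negative charge of glycosaminoglycans. Toluidine Blue molecules stack along these chains and shift from blue to purple, while Alcian Blue gives a turquoise deposit and is selective for sulfated groups at about pH 1. H&E shows cells and tissue structure but says little specifically about glycosaminoglycan.

Could the PLGA take up dye and pass for matrix? It would need to survive processing and carry a comparable charge density. It is an unsulfated polyester whose only charges are carboxyl end groups. Hydrolysis will add more by day 21, but much of the polymer is lost during clearing, embedding and dewaxing, leaving empty spaces. Any remnants will look like sharp-edged, acellular pore walls, quite unlike metachromatic matrix surrounding cells. This will not alter the comparison.

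At day 7, I expect cells lining the pores and forming small clusters, with little material between them. Toluidine Blue should show mostly blue nuclei and cytoplasm with little or no purple, and Alcian Blue should be faint or limited to thin pericellular rims.

At day 21, H&E should show fuller pores and more rounded cells separated by matrix, some in lacuna-like spaces. Toluidine Blue should give clear purple metachromasia around and between cells, with stronger, more extensive Alcian Blue in the same regions. Staining will probably still be weaker and patchier than in native cartilage, and may be strongest near the construct surface.

Donors may differ in intensity, so I'll average the triplicates and compare days within each donor. With one staining run and blind scoring, day 21 should score clearly higher on both matrix stains in all three. On the working assumption, day 21 is the harvest to choose for matrix-rich constructs.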